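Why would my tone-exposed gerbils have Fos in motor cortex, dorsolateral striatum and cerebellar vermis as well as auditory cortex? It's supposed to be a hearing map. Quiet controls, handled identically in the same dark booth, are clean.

Your gerbils are most likely moving when the tones play. Motor cortex, dorsolateral striatum and vermis are a typical movement pattern, and even in the dark, sound can provoke running, startle or foot drumming while quiet controls settle and sleep. The clean controls argue against handling or staining as the cause. A less likely possibility is seizures, to which gerbils are prone, so check for strong dentate gyrus Fos and exclude any animals that seized.

The quickest test is to film a few sessions under infrared and compare movement with Fos counts. Jerks at each onset indicate startle, while sustained running or drumming suggests alarm. Motor labeling should track that behavior, whereas a true auditory band should shift with tone frequency.

For the next run, habituate animals to the booth for several days and let them settle for two to three hours before starting the sound remotely. Use tone pips around 50 to 60 dB SPL with 10 to 20 ms ramps, fade the level in, and perfuse about 90 minutes after onset. Lower levels also give narrower frequency bands. Film both groups and base the map on awake animals that meet a preset stillness cutoff, reporting movers separately. Pilot how many stay still, and add animals to cover the exclusions.

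If most keep moving, plug one ear and compare sides in the inferior colliculus, since auditory labeling should become asymmetric while locomotor labeling stays bilateral. I'd avoid anesthesia, which suppresses cortical Fos. Your existing map is probably usable if the colliculus or dorsal cochlear nucleus shows the expected tonotopic band.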